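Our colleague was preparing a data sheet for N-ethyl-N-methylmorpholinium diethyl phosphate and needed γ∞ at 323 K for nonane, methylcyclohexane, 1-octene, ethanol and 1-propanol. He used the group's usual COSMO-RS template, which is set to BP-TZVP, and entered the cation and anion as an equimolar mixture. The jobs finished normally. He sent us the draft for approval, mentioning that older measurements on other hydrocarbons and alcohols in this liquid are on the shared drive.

Choose the level separately for each solute family, and include BP-SVP-AM1 among the candidates. Despite being the cheapest, it is the likeliest to approach experiment for his three hydrocarbons, though from below. The template's BP-TZVP tends to undershoot these further and to put alcohols about three times too high. Upgrading the whole sheet to BP-TZVPD-FINE would probably make nonane ten or more times too large. That level belongs with his alcohols, and with any ketones or ethers he adds.

Because findings vary between laboratories, approval should wait for a check against the shared measurements. He should calculate those solutes at all three levels, rebuilding ions and solutes for each. For BP-SVP-AM1, that means optimizing with AM1 and then running BP/SVP COSMO single points. His separate ions also require halving γ∞, unless the output is already on the ion-pair basis.

He should then tabulate the mean and root mean square of ln(predicted/measured) by family and adopt whichever level minimizes the latter. The sheet should warn that errors of around a factor of two may remain.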